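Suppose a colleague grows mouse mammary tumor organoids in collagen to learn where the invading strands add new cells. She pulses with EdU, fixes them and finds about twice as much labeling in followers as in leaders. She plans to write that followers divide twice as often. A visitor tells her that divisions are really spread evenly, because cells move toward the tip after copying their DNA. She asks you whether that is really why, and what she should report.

The visitor's explanation is possible, but it isn't settled. In these organoids, a roughly twofold follower excess in EdU does accompany evenly spread mitoses. Forward drift during G2 could produce that pattern, but so could tip conditions that change how long each phase lasts. Either way, her staining measures DNA synthesis and does not support her sentence about division.

Not all labs get the same result, so she should test her own organoids. She should pulse with 10 µM EdU for 2 hours, fix immediately, detect the EdU and then stain for phospho-histone H3, which marks mitosis. She should score both by rank from the tip in independent preparations, counting enough cells to catch rare mitoses.

If the ratio of mitotic to EdU-positive cells rises tipward, she should locate divisions with phospho-histone H3. If the profiles match, EdU is a reasonable proxy. Claiming drift would require live tracking of cells relative to the tip before they divide. For now, she should report that DNA synthesis is enriched in followers.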